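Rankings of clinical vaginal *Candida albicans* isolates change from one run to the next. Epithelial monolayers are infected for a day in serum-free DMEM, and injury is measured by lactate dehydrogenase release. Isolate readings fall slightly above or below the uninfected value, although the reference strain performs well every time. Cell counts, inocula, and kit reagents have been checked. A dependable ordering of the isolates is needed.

**Likely cause:** You may be ranking noise. Most vaginal isolates form too few hyphae in serum-free DMEM to cause consistent injury. The reference is exceptionally filamentous and conceals this.

**Remedy:** Switch the monolayers and yeast suspensions to RPMI-1640 lacking serum and phenol red. Infect for 24 hours at a yeast-to-cell ratio of 1:100. Do not induce hyphae with serum, which increases background and clumping.

**Check:** Support for this fix comes from one cell line, A431, so first confirm that a few isolates filament and repeatedly exceed background on your cells.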